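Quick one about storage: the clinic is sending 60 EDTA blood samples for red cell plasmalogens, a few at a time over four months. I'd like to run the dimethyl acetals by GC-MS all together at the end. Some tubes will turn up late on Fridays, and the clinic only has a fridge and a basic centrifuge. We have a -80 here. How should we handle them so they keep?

Store them as washed, packed red cells at -80°C, where they should keep well for four months, and run them together as planned. Have the clinic refrigerate the whole EDTA blood promptly, note the collection time, and send it on cool packs. Friday tubes can wait unopened at 4°C until Monday, aiming for processing within about 72 hours. Make sure nobody freezes the whole blood or packs it directly against frozen blocks, because lysed cells can't be washed properly. The clinic doesn't need to spin anything.

On arrival, spin at about 1,500 g for 10 minutes and remove the plasma and buffy coat, which carry their own plasmalogens. Wash the cells two or three times with cold saline and note any hemolysis. Freeze at least two aliquots of 100 to 200 µL in small, tightly sealed tubes, under nitrogen if you have it. Oxidation is the main storage risk, so avoid -20°C and thaw each aliquot only once.

At the end, thaw on ice and add solvent containing about 0.01% BHT straight away, along with your internal standard. Leave the acidic methanolysis until then, and report C16:0 DMA relative to methyl palmitate and C18:0 DMA relative to methyl stearate. If 60 is too many for one preparation, randomize them across batches with a pooled red cell QC in each.

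Before the first delivery, split some volunteer blood and freeze washed cells on day zero and after three days in the fridge. Running those early checks both your weekend hold and your GC-MS method. Collect any healthy controls over the same four months so that their storage times match the patients'.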